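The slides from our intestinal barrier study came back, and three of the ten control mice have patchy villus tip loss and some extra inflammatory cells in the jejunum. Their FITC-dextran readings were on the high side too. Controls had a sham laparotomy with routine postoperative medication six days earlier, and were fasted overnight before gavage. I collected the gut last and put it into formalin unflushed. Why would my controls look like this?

My first suspect is the postoperative medication, if it included meloxicam, carprofen or another NSAID. These can cause patchy small intestinal injury and increased permeability. Check the drug, route, dilution, dose per body weight, duration and last dosing day for those three mice. There need not have been a dosing error. Meloxicam in drinking water at 20 mg/kg/day is within some recommendations, yet five days of it can inflame the stomach and jejunum, even in mice that look well. That may not apply to lower doses or shorter courses.

Next is bowel handling or drying during laparotomy, with overnight fasting possibly adding to the leak. Late, unflushed fixation also destroys villus tips, but cannot explain an inflammatory infiltrate or FITC-dextran absorbed during life, so it is probably only a contributor.

Ask a pathologist to read the slides blind, including stomach if you kept it. Neutrophils, fibrin and flattened epithelium covering defects indicate real injury, whereas sloughing without a reaction suggests autolysis. Also see whether the three shared a cage, surgeon or late necropsy slot. Clustering by cage would justify infection screening and a check of any medicated water they shared.

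Next time, ask your vet about buprenorphine plus local bupivacaine for all groups, keep the bowel moist, and fast for only four to six hours. Take the gut immediately after blood collection, flush gently with cold PBS and then formalin, and fix for 24 hours. If that does not clean up the controls, compare untreated, medication-only and sham mice in a small pilot. Keep these three in your analysis, since your experimental animals probably had the same exposures.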